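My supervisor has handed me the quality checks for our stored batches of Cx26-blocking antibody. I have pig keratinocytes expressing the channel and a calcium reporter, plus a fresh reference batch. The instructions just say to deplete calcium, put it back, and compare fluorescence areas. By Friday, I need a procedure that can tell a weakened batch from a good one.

To notice partial loss of potency, I need a large unblocked response. Where does that area come from? The first spike is over too quickly to contribute much. In keratinocytes, the bulk comes from a later swell lasting minutes, possibly store release. If I take "deplete" too seriously, I could lose it: 20 µM can already be too low. Good and weakened batches would then look much alike.

I will write down 60 µM, 15 minutes and room temperature as provisional conditions. The evidence is too limited to assume that pig cells match, so I will also try 40 and 100 µM, with and without saturating reference antibody. I will keep whichever preserves the swell and distinguishes that pair best.

Each fresh dish gets 20 seconds of baseline, ten minutes at 2 mM Ca2+, and about 0.4 µM ionomycin. My score is the baseline-subtracted area before ionomycin, divided by the ionomycin rise. It may be nonlinear, so I will compare dilution series. If antibody-free controls only spike, I will check both calcium solutions before judging any batch.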